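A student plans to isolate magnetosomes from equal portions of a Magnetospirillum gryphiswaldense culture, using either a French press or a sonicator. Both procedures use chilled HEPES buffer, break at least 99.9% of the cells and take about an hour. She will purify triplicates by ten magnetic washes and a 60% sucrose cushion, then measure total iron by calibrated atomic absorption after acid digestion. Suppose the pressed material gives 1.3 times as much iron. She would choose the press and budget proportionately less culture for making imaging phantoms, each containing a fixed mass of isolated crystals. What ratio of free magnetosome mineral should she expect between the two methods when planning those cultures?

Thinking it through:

Atomic absorption counts all iron, so the question is whether either method leaves more iron in the product that is not free magnetosome mineral. Unbroken cells are the obvious candidate, since they contain crystals, follow the magnet and could accompany the product. With at least 99.9% breakage in both procedures, however, they hold about a thousandth of the starting mineral at most, far too little to explain a 30% difference at any ordinary recovery.

Soluble iron, ferritin-like stores and iron proteins could be released differently, but ten magnetic washes and a dense sucrose cushion should remove nearly all of them. Residual membrane would affect dry weight while adding very little iron. Equipment wear is another asymmetry, although a usual titanium probe contributes negligible iron, and a sound steel press is unlikely to shed enough to rival a preparative magnetosome harvest.

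The shared buffer, chilling and duration leave little room for unequal dissolution or oxidation. Even complete conversion of magnetite to maghemite would change the iron fraction only from about 72% to 70%. Sonication may shorten chains and reduce their magnetic capture, but that would be a real loss of isolated crystals, which is exactly what the culture budget should reflect.

She can therefore expect, with fairly high confidence and within the scatter of her triplicates, about 1.3 times as much free mineral from the press. Choosing it and budgeting roughly 77% of the culture needed for sonication is sound.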